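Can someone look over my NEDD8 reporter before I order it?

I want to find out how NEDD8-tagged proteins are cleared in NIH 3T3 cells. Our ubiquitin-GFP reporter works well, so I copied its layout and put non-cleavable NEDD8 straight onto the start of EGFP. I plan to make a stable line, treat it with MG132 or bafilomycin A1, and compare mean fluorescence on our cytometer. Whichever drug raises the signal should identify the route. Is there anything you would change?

Best answer: Yes, put an eight-residue spacer between NEDD8 and EGFP. Unlike your ubiquitin reporter, the direct NEDD8 fusion is nearly dark in mammalian cells, possibly because folding or chromophore maturation suffers. Your drugs could raise the protein level while hardly moving the histogram, and you could miss autophagy altogether. A spacer can bring back the fluorescence without sacrificing fast degradation. Don't leave it out because it contains a lysine. The evidence covers just one spacer with EGFP in one mouse line, so order two candidates if you can, and validate them as follows.

1. Change glycines 76 through 78 of the NEDD8 precursor to alanine to prevent most cleavage. Blot for GFP with and without inhibitors. The fusion runs near 36 kDa and free GFP near 28 kDa, but an intact band doesn't prove that the fusion glows.

2. Make the protein accumulate in your 3T3 cells with the ubiquitin E1 inhibitor MLN7243, at 10 µM for two to three hours. Until you do, a dark protein and a scarce one look alike. Proteasome or autophagy inhibition alone will probably give only two or three times more protein.

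3. Split each sample between the cytometer and a blot kept within its linear range. Calculate brightness as (treated minus untreated mean fluorescence) divided by (treated minus untreated fusion band intensity). This is the check that matters most.

4. Do the same for a destabilized GFP known to fluoresce, on the same blot and with the same cytometer settings. If yours is severalfold dimmer, try another spacer or use blots as your readout.

5. Run a cycloheximide chase and blot it to confirm that the spaced fusion is still short-lived. A half-life of roughly half an hour, like that of the direct fusion, is a reasonable benchmark.

Then run your drug comparison, and blot anything that looks negative by flow. That applies especially to bafilomycin, since the spaced reporter's fluorescence response is established only for E1 inhibition.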